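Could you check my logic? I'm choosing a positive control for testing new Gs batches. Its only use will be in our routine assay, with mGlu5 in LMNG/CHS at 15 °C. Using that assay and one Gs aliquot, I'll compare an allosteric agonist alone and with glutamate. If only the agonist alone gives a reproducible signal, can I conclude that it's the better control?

Dead Gs would be the usual worry about blank wells, but the same aliquot would be working in the other condition.

More interesting is that a response would be vanishing from a protein removed from its natural setting. Interactions that rely on that setting can fail without it. Indeed, mGlu5 in detergent can lose Gs activation with both ligands present, although it responds to that pair in lipid. This misleads anyone who carries the result over to receptors in membranes.

Your control, however, will only ever be used in the buffer where you tested it. Detergent may well cause the blank, but a treatment that gives no signal there is useless to you whatever the reason. So yes, adopt the allosteric agonist alone, and compare each batch with its ligand-free wells as usual.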